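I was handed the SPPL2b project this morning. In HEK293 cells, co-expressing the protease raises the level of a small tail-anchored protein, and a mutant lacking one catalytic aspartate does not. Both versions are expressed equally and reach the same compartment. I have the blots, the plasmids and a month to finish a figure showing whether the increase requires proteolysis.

My first thought is to mutate the other aspartate, but what would that tell me? If the little protein shelters uncut in the active site, it could need both residues for binding. I would get a second blank and wrongly credit cleavage, however well expression matched.

I need a dead enzyme that still has its aspartates. I'll make several PAL-motif substitutions and keep one that expresses and localizes normally but cannot cut a known substrate, such as the TNF stub. It will run beside vector, wild type, both aspartate mutants and an active mutant altered near an aspartate.

From normalized levels I'll calculate R = (mutant − vector)/(wild type − vector), with a confidence interval. I'll also pull down the target and measure bound protease per unit recovered.

If the PAL mutant gives R near one, cutting is dispensable. If every dead enzyme loses the effect but binds, I'll favor proteolysis. If they lose binding too, I can't decide. This sheltering has been inferred for just one pair, so I shouldn't assume it here.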